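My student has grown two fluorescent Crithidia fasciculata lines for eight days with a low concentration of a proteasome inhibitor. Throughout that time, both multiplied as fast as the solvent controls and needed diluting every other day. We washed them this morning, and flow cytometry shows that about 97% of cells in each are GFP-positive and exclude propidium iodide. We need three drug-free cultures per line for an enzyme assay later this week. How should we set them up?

Start three cultures per line from the viable counts, with a spare if you normally keep one.

Staining becomes a poor guide to recovery when treatment leaves cells quiescent. Such cells can hold on to GFP and keep dye out after losing the ability to divide, so a healthy-looking sample may fail to grow. You would then have to find out what fraction of washed cultures regrow before deciding how many to start.

Your cells kept pace with the solvent controls and needed regular dilution throughout exposure. This concentration did not arrest them, and you already have direct evidence that they divide. A separate recovery pilot would add nothing useful.

Measure the total concentration of each washed suspension and multiply it by 0.97. Divide the number of live cells wanted per flask by that result to get the inoculum volume. Add fresh medium, incubate under your normal conditions, and use the known doubling time to plan the harvest. Count again on the day so that you collect both lines in logarithmic growth.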